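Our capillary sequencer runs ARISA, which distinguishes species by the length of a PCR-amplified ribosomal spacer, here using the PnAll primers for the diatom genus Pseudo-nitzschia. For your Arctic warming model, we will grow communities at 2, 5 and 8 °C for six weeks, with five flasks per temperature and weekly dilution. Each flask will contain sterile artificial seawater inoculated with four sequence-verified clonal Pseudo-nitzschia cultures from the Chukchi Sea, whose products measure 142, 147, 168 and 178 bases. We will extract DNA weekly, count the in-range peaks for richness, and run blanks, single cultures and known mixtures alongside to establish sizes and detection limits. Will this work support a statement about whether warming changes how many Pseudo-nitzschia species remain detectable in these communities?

Peak counts can stand for species counts when each species gives a distinguishable product. In natural samples, different species may share a spacer length, but these flasks contain only four verified clones in sterile medium. Their closest products, at 142 and 147 bases, are five bases apart, well within the resolution of a capillary sequencer. No unknown Pseudo-nitzschia is present to hide beneath either peak.

One clone could yield extra peaks through variation among ribosomal copies or PCR artefacts. With only four expected products, however, the single cultures will show which signals belong to each clone, and the blanks will expose contamination. Neither is likely to inflate richness unnoticed.

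Differences in copy number, extraction and amplification could let a dominant species obscure a rare one. That would undermine estimates of cell abundance or claims of extinction. The proposed statement concerns only whether species remain detectable, and the known mixtures establish what that threshold means. A rare species lost during weekly transfer is likewise a real loss from the community under that dilution regime.

DNA from dead cells could briefly preserve a peak, particularly in the cold. It is not replenished once the population has gone, though, and each dilution removes a share while survivors regrow. Even twofold weekly dilution would leave only about 3 percent after five transfers, before any degradation. This might slightly delay a disappearance, but is unlikely to conceal a sustained trend across the weekly samples. Five independent flasks per temperature provide the replication needed to compare those trends, although subtle effects may remain unresolved.

Yes, the work can go ahead as planned. With high confidence, it will support a statement about whether warming from 2 to 8 °C changes how many of these four Pseudo-nitzschia remain detectable over six weeks in these cultured communities.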